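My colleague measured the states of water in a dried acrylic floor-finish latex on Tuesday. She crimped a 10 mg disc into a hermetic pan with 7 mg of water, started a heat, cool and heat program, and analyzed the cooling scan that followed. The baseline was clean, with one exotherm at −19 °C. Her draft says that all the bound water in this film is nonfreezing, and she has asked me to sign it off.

As written, the draft could report a false zero for freezing bound water and understate total bound water by something like 15 to 50%. The disc had only hours of contact with water, whereas uptake takes days. Thermal cycling does not reliably close that gap, and a clean baseline says nothing about it.

I would repeat the work with preweighed discs left in a beaker of deionized water for seven days before crimping. She can then use her cycling sequence, at 5 °C/min between −60 and 60 °C, and look for a second signal around −40 to −50 °C on the final cooling. Each area divided by a stated crystallization enthalpy gives a water mass. Total water less free water is the bound amount, and removing the cold-peak mass leaves the nonfreezing amount. Per gram of dry film, bound water should roughly follow the weight gain of spare discs.

If the second signal is still absent, she should extend the immersion. Experience is limited to a few similar acrylics, so any quicker preparation needs checking against week-soaked discs.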